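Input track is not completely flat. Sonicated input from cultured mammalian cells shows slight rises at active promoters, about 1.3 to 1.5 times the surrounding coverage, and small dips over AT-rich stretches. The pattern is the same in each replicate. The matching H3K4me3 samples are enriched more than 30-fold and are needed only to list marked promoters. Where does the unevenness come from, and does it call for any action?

This is normal for sonicated input, and it needs no correction for your purpose.

The promoter rises come mainly from shearing. Open chromatin breaks more readily than compact chromatin, so more of it ends up soluble and in the size range that gets sequenced. The AT-rich dips most likely reflect base composition bias during library preparation and PCR, which can also lift GC-rich promoters a little. Both effects are systematic, which is why your replicates agree. A 1.5-fold bump is far too small to account for 30-fold enrichment.

Go ahead and call peaks with the matched input as the control. MACS2 or MACS3 in its default narrow mode at a q-value of 0.05 works well, with BAMPE format if the reads are paired. Remove peaks in the ENCODE blacklist if your genome has one, keep those found in at least two replicates, and count a promoter as marked if a peak falls within 1 kb of its transcription start site. Use all annotated start sites so that you catch alternative promoters.

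For a quick check on the list, plot a histogram of log ChIP signal across all promoters. You should see two fairly distinct groups, with your calls in the upper one. Only the few borderline promoters between them are likely to be sensitive to how you treat the input.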